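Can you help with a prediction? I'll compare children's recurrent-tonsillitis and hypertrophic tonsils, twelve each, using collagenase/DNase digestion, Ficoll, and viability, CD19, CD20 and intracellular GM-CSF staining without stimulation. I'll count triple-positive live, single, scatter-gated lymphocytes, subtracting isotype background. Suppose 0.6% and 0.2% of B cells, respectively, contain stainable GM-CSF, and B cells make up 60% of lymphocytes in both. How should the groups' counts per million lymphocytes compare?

The recurrent-tonsillitis group should have about three times the count of the hypertrophic group, at roughly 3,600 versus 1,200 GM-CSF-positive B cells per million lymphocytes.

Each million lymphocytes contains 600,000 B cells. Taking 0.6% of these gives 3,600, and taking 0.2% gives 1,200, a difference of 2,400 per million. Because B cells make up the same share of lymphocytes in both groups, changing the denominator leaves the threefold ratio intact.

With events this rare, it is reasonable to ask whether T cells, monocytes or plasma cells could contribute enough to blur the difference. To be counted, they would have to fall in the live, single lymphocyte gate and stain for both CD19 and CD20 as well as GM-CSF. T cells lack CD19, and singlet gating removes most T cell–B cell pairs. Monocytes lack both B cell markers, are scarce in tonsil and mostly lie outside the lymphocyte scatter gate. Plasma cells can retain CD19 but largely lose CD20. Viability gating excludes dead cells that bind antibody indiscriminately, and isotype subtraction allows for much of the remaining nonspecific signal. Contaminants would need to contribute several hundred events per million to shift the ratio appreciably, which is unlikely with these gates.

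The lack of stimulation does not lower the prediction, since your percentages already refer to cells containing stainable GM-CSF. Counting precision should also be good. Acquiring 200,000 lymphocytes per sample would give about 720 and 240 positive events, with rough counting errors of 4% and 6% before background subtraction. Variation between children will probably be larger, so individual tonsils may overlap, but the group averages should fall near 3,600 and 1,200 per million.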